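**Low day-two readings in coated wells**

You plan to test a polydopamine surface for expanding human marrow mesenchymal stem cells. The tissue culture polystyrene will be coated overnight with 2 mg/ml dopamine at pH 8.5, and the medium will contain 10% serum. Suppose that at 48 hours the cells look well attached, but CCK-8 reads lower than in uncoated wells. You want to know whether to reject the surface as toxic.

Compare signal and cell number with uncoated wells at about 6, 24 and 72 hours before calling the surface toxic. A heavy coat of polydopamine alone strengthens attachment of these cells and slows division. The signal is higher for roughly 12 hours, then lower at 24–72 hours because there are fewer cells with similar activity each. A lone day-two reading can make that look like killing. Results are not the same in every lab, so verify the pattern in yours.

1. Prepare uncoated wells, your present coating, and a light coating. For the light one, move toward the bottom of the ranges 0.1–2 mg/ml dopamine or 0.5–24 hours, where you can expect little change in signal. If you need a heavy layer, add a separate group with grafted collagen, which can raise the signal. Do not rely on serum to replace it.
2. Seed 96-well plates together, one for each time, with no more than about 4,000 cells per well. Use fewer for longer runs.
3. Subtract cell-free blanks for each surface, then divide each reading by the uncoated value from the same time.
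4. Estimate cell number from DNA content. Divide blank-corrected signal by cell number to obtain activity per cell.
5. If signal and number both end lower, use EdU to confirm slower division and a dead-cell stain to check for killing. If only signal is lower, look for interference or a metabolic change. If neither is lower, the deficit does not apply to your system.
6. Exclude artifacts by incubating both the reagent and its colored product on cell-free coatings, and by repeating with an ATP assay.
7. If firm adhesion matters, centrifuge plates inverted at 900 g for 10–15 minutes and measure the fraction of cells retained, since a light coating may lose that benefit.

For routine expansion, switch to the light coating, or use collagen on top where the layer must stay heavy.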